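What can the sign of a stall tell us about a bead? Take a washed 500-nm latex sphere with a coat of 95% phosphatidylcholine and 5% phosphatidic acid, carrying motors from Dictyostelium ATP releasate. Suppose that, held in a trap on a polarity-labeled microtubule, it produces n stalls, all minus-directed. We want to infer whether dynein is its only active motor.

If each stall independently went minus with probability p, a mixed bead would give this record with probability pⁿ. But these beads usually keep their direction throughout a placement, so the record stays likely even for large n. Release and return, in contrast, reverses about a quarter of beads. The trial is therefore the placement, although independence between placements is untested.

Hence, lift the bead clear of microtubule and coverslip, interrupt the trap briefly, recapture it, and record on the same microtubule seconds later. Assign both motors upon reversal, and otherwise add placements before judging kinesin absent.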